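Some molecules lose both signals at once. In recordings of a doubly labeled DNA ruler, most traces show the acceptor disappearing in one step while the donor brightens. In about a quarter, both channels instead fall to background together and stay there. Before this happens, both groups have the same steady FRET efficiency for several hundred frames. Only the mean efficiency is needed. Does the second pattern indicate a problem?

No, this is what you expect when the donor bleaches first. The acceptor is excited through the donor, so both signals vanish together. In your other traces, the acceptor bleaches first and the donor brightens because transfer stops. A quarter going donor first is unremarkable, and the matching efficiencies support a single population. An occasional molecule detaching would look the same and be equally harmless.

Keep both groups. Average each trace up to just before its first loss of signal, then average across molecules, using the number of molecules for the standard error.

For an absolute efficiency, correct for background, donor leakage, direct acceptor excitation and gamma. Estimate gamma from the acceptor-first traces, as the acceptor drop divided by the donor rise after leakage correction, and apply the median to both groups.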